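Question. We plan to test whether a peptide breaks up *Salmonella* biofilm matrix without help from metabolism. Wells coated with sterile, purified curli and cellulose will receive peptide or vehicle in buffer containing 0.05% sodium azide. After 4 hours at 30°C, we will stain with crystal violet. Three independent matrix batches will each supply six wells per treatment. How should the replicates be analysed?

Model answer. Any analysis assumes that these wells represent zero metabolism, and a small dose of inhibitor seldom guarantees that. Whatever activity survives can drive a response, which then looks independent of it. Living *Salmonella* biofilms in dilute broth can need about 6% azide for 2 hours to fall silent, so at 0.05% the cells might disperse themselves.

That error requires cells, however, and these coatings are sterile, purified material. Metabolism is absent at any azide concentration, so the ordinary analysis applies.

Subtract blanks and average the six wells for each treatment within each batch. Calculate percent remaining as 100 × peptide absorbance / vehicle absorbance. Report the three batch values with their mean and confidence interval, and read a consistent loss as direct action on the coating.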